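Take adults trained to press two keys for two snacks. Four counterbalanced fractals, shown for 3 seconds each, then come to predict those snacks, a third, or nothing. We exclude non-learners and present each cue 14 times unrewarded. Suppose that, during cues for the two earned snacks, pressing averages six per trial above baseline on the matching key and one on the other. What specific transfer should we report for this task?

Specific transfer is the extent to which a cue favours the action that earned the same snack over the action that earned a different one. Both counts come from the same people during the same cues, so general arousal, responding to any food signal and declining effort across the unrewarded trials should affect both keys.

The main question is whether the keys differ in anything besides their match to the cue. A favourite snack or stronger hand could favour one key, but each key is the matching one for one cue and the nonmatching one for the other. With 14 presentations of each, a fixed preference cancels in the average, and counterbalancing deals with the appeal of particular fractals. A shared error in baseline likewise drops out of the subtraction. Excluding non-learners defines the population described without disturbing this comparison.

The specific transfer to report is therefore 6 − 1 = 5 presses per 3-second trial, among participants who learned the associations. The one extra press on the other key is not a pure measure of general transfer, which is assessed separately by comparing the third-snack cue with the cue predicting nothing.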